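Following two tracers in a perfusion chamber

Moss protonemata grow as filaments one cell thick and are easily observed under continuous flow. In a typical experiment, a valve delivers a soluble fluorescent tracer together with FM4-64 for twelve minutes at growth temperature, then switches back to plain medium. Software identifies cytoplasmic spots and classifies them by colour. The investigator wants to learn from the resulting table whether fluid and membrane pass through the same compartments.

Apply both tracers together with the chamber on ice, and allow about 45 minutes before washing and warming. The valve controls when dyes reach the outside of the wall, but the wall may retain each differently according to its size and charge. A warm cell keeps making vesicles while only one dye is plentiful at its plasma membrane, and these look like products of sorting. Cold suspends endocytosis while diffusion continues. The advantage is lost if either tracer is withheld until warming.

Prechill the filaments for ten minutes, load them, and flush with ice-cold medium for at least ten minutes. Verify that the cytoplasm has no puncta, then chase at room temperature for about 40 minutes. For each cell, divide double-labelled spots by all spots containing fluid tracer.

Run a warm-loaded chamber with an identical chase. A mismatch that cold loading removes probably reflects staining or detection. One that survives calls for longer loading, until overlap levels off, and a check of detection limits. The wall explanation is unproven and these times derive from Chara, so establish the loading time for moss and confirm that it recovers from cold.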